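A flash of light attaches a drug analogue to its binding site, and excess drug is supposed to prevent this. Weak, greasy drugs can fail to protect real sites, possibly because both molecules fit together. Requiring protection leaves those sites off the map.

Likewise, metabolite mass spectrometry software can discard faint ions under a default intensity cutoff, although they are real and needed to establish a compound's mass. Each test mistakes a common attribute of positives for a universal one.

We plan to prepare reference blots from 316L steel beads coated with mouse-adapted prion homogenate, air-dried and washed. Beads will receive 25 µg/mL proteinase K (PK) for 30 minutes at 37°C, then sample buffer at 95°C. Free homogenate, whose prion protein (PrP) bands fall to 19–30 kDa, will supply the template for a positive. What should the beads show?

The template makes trimming obligatory, just as those tests made protection or intensity obligatory, and bound PrP is the exception. Expect weaker bands that may stay at 25–35 kDa. The reason is uncertain, but rejecting them would label contaminated beads negative. Read the blots as follows.

1. Include identically coated uninfected beads and both free homogenates, each with and without PK.
2. Verify that both bead types give clear undigested signal.
3. Verify that PK shifts infected homogenate and clears both uninfected samples. Titrate it if uninfected beads retain signal.
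4. Call PrP remaining on infected beads resistant, even at the undigested position.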